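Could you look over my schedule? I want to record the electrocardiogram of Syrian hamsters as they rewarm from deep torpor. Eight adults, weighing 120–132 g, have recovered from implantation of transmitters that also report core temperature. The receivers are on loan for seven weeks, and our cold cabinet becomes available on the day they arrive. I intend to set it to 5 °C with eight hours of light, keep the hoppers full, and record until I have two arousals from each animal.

Ration the food once the hamsters have had three weeks of cold. Shortage is a strong trigger for hibernation in this species, and with full hoppers you could wait three months, long after the receivers have gone.

First obtain explicit approval for restriction in the cold, because failed arousal can kill. House the animals singly under your planned conditions on days 0–20, feeding normally and keeping them at 115–135 g. Do not trim this period, since the brown fat that powers rewarming probably needs it. Then remove hoards, leaving the nests. Give 10 g on day 21, 5 g on day 22 and 3 g daily afterwards, always with water.

Expect torpor near day 31, leaving time for only a few arousals. That timing comes from one laboratory, and whether the ration means chow or sunflower seeds is unclear, so pilot one food before the loan starts.

Log temperature at least every 90 minutes and watch torpid animals breathe for five minutes daily. Agree on weight-loss and bout-length limits for rewarming and refeeding, and call the veterinarian immediately if breathing is undetectable.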